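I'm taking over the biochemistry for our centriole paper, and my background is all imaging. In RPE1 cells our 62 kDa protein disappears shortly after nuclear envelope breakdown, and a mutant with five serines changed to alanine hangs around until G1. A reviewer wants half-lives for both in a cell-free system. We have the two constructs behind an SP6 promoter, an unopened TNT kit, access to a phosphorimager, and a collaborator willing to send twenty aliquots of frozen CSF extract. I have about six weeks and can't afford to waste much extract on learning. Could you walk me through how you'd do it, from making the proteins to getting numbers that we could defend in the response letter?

I'd run a 35S chase of both proteins side by side, spending about four aliquots on pilots and nine on replicates, and reserving the rest. Ask for two or three independent extract preparations.

- In week one, translate each construct with 1 µg plasmid and 20 µCi 35S-Met per 50 µL for 90 minutes at 30°C, using one lysate lot throughout. Check the products and freeze single-use portions. Practise sampling with buffer.
- In week two, add 2 µL translation to 20 µL extract containing energy mix and 100 µg/mL cycloheximide at 22°C. Take 2 µL into SDS buffer at 0, 10, 20, 40, 60, 90 and 120 minutes, then phosphorimage the dried gel.
- Pilot with and without 0.4 mM calcium, including securin as a control. CSF arrest suits phosphorylation-dependent SCF turnover but restrains APC/C. If loss needs calcium, add nondegradable cyclin B to keep the extract mitotic.
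- In weeks three to five, run three independent replicates, including wild type with 200 µM MG132.

Quantify the whole band plus its phosphorylated smear, subtract background and normalise to time zero. Fit each replicate to an exponential, allowing a plateau if needed, and report the mean half-life, spread and plateau. If the mutant never reaches half, report "greater than 120 minutes". Egg extract essentially lacks Cdh1, so its G1 loss may not occur.

If wild type stalls as a slow band in the pilot, phosphorylation in the lysate may be helping it reach a protected form. Compare it with a portion treated with bead-bound alkaline phosphatase (30 minutes at 37°C, then remove the beads), and pretreat both proteins only if loss is more complete.

If wild type is stable despite working controls, try mitotic human cell extract.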